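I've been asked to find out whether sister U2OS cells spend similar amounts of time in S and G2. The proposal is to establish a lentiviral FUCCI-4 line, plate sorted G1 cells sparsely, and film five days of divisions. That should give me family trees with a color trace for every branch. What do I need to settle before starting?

I need founders that divide, and I need them to do it at their usual pace.

Pace makes me wary of H1-Maroon1, which may hold back stably transduced U2OS. I can read all four phases from Geminin, SLBP and Cdt1, so I see no reason to accept that risk. Before making virus, I'll drop it from the mTurquoise2-SLBP plasmid by EcoRI digestion, gel purification and religation, then sequence the join. Three to four days of counting against the parent will tell me whether to carry on or rethink viral dose, selection and the other reporters.

For founders, the cells glowing most in both Cdt1 and SLBP would be easiest to see. However, they carry quiescence or senescence markers and could spend days of my movie doing nothing. I'll sort at least two days after a split and keep those with modest SLBP and low Cdt1 and Geminin.

Without the histone signal, I'll find nuclei in the three channels combined. They will drop out at cytokinesis, so I'll confirm each sister pair by eye.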